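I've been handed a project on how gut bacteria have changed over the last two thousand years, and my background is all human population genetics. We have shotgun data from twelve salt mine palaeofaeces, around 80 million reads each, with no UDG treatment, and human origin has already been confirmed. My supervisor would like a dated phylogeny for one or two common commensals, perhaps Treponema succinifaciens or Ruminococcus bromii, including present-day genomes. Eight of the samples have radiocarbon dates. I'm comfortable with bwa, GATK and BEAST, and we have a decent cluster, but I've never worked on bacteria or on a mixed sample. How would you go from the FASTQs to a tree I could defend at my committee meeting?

I'd confirm the species by assembly, build a reference-based SNP tree from each sample's dominant strain, and date it only if it shows temporal signal. Two thousand years may be too short for recombining commensals.

1. Trim and merge with nf-core/eager, remove human reads and profile with MetaPhlAn, lowering its minimum read length to 30. Shortlist species reaching at least 5x, ideally 10x, in several dated samples.
2. Assemble each sample with MEGAHIT, validate contigs with PyDamage and bin, keeping bins at least 50% complete and under 10% contaminated. Cluster with genus-wide isolate and metagenome-assembled genomes at 95% average nucleotide identity (dRep), and confirm with a marker gene tree. An unnamed sister species can map well and show real damage, yet inflate your branches and dates.
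3. Map competitively against one representative per cluster with bwa aln (-n 0.01, seeding off), deduplicate and filter at MAPQ 25-30. Check damage, edit distances and evenness of coverage. Keep one alignment per species, treating unassembled samples as provisional.
4. Look at allele frequencies. Apparent heterozygosity beyond damage means mixed strains or cross-mapping, so drop samples without a clear dominant strain.
5. Trim damaged ends and call haploid bases at 5 or more reads and 90% agreement, leaving the rest as N, never reference.
6. Process modern genomes from the same cluster as simulated reads, including metagenome-assembled genomes from non-industrialised populations, where T. succinifaciens mainly survives.
7. Mask repeats, rRNA and mobile elements, remove recombination with Gubbins or ClonalFrameML, and run IQ-TREE. Repeat with transversions only, since damage lengthens ancient branches.
8. Test signal with TempEst and date randomisation or BETS. If it passes, run BEAST with calibrated radiocarbon priors, broad priors for the four undated samples and constant site counts, comparing strict and relaxed clocks.

If it fails, an undated tree with that test is perfectly defensible. Take one sample all the way through first.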